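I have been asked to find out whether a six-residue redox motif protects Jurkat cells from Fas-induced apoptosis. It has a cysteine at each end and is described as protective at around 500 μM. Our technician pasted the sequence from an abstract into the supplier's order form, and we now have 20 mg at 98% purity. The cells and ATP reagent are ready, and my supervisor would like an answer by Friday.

The order specified only the sequence, so those cysteines almost certainly sit at free ends. Abstracts often omit caps. An acetylated, amidated peptide of this kind can protect cells while its uncapped version severely damages them, however pure it is. At 500 μM, I should expect our batch to lower viability and rescue little or nothing.

First I will compare the certificate with the full published methods. H- and -OH mean free ends, while Ac- and -NH2 mean caps. If ours is free, I will reorder it capped, along with a capped serine analog, even if that means missing Friday.

The evidence for toxicity is thin and gives no threshold, so I will titrate both forms alone from 10 to 600 μM under our assay conditions. Viability is 100 × (treated − blank)/(untreated − blank), and only doses leaving about 90% or more go forward.

Then I will reduce the capped peptide with dithiothreitol, match carryover in all controls, add it together with the Fas stimulus, and measure both ATP and membrane integrity.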